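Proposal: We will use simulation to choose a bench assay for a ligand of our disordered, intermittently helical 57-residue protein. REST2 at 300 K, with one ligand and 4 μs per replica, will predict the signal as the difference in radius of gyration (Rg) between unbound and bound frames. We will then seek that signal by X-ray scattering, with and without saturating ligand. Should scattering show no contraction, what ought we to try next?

Review: The prediction and the experiment use different blanks. One has never met the treatment, while the other is whatever an exposed population has left over. Leftovers can be atypical if the treatment is choosy and turnover is inadequately sampled. Your ligand probably sequesters compact chains, enlarging the computed blank. You would overpredict the signal, and might then blame the instrument or abandon a real binder.

Before seeking more beam time, repair the prediction. In this kind of system, unbound frames can be about 1 Å more extended than the protein simulated alone, however converged they appear, and the predicted contraction can vanish once that is corrected.

Run the protein alone with the same force field, box and ladder for a comparable time, and recalculate the signal as bound Rg minus that value. Next, map both ensembles over Rg and Sα, a smooth count of helical six-residue windows. Set the Sα threshold just above the main ligand-free minimum and the Rg threshold around the compact basin, and vary both. This compact helical population can grow without moving mean Rg. If it does, treat that as a force-field prediction and test it with a helix-sensitive assay, such as NMR chemical shifts.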